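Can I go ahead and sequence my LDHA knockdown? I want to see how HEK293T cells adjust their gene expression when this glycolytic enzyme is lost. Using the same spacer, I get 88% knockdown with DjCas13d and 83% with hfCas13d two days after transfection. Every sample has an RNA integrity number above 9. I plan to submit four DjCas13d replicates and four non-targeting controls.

Best answer: Your reads will reflect both LDHA loss and the bystander RNAs that Cas13d cuts once target binding switches it on. Abundant transcripts switch on more enzyme, and DjCas13d can then alter hundreds of genes despite excellent integrity numbers. Your non-targeting controls never trigger this.

If LDHA ranks in your cells' top 5%, as is likely, sequence hfCas13d with both guides instead. Five points of knockdown is a small price for far fewer artifacts. Labs disagree on this ranking, so check whether targeting dims an untargeted fluorescent reporter with each enzyme.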